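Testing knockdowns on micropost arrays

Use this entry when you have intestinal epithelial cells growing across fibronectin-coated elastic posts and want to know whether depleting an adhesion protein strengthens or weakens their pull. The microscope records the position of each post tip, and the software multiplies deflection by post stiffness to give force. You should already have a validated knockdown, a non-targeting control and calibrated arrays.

Most people first compare the two groups at one matched coverage. That can give opposite answers before and after closure, because controls may lose over half their traction while treated cells stay level.

1. Run both groups together at about 80% coverage and at complete closure. This is the essential step, since one state cannot reveal a reversal.
2. Reach those targets by adjusting seeding, so that culture age and knockdown duration stay equal.
3. Keep almost closed fields separate from closed ones, because pooling can cancel opposing effects.
4. Calculate root mean square force, F, from cell-covered posts only, since bare posts dilute it. Count cells too, as crowding may contribute.
5. Average by array, then by experiment, using at least three independent experiments to capture variation between runs.
6. Calculate ln(F_knockdown / F_control) in each state. Their difference, with its confidence interval, tests dependence on coverage.
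7. Plot F against coverage, because ratios hide which group changed.

The supporting evidence is limited and comes from gels, so use intermediate coverages to locate any drop on posts.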